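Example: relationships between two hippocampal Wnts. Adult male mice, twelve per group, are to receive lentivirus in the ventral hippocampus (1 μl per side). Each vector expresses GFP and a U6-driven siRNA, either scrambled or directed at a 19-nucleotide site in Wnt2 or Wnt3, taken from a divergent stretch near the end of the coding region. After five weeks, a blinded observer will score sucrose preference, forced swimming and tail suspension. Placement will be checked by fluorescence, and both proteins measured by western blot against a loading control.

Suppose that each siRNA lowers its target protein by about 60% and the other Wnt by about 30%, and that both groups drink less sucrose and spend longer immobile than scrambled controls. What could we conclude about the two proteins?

The 30% fall in the untargeted Wnt raises the possibility that each siRNA directly silences both transcripts. Efficient cleavage, however, needs a nearly complete match. Wnt2 and Wnt3 belong to different Wnt subfamilies, and these sites come from a divergent stretch. Weaker repression through a short seed match is possible, but two different guides would each have to hit the other's transcript by chance, with similar strength. That is unlikely, and easily checked against the sequences.

Injection damage or hairpin toxicity could also lower both proteins. The scrambled group shares the surgery, virus and U6-driven load, though, and normalisation largely corrects for tissue loss. At comparable titres, this is a poor explanation.

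The reasonable conclusion is that knocking down either Wnt in the ventral hippocampus produces depression-like behaviour, and that each protein probably helps sustain the other's level. That dependence may be indirect, since five weeks allows changes in Wnt signalling, neurogenesis and neural activity. Because both proteins fall in both groups, the experiment does not establish that each is independently required. Restoring one Wnt while the other remains knocked down would test that further claim.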